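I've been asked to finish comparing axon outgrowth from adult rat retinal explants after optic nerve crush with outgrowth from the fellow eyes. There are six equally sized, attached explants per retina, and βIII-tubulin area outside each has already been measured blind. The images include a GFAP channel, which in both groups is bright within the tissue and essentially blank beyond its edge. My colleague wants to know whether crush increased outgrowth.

Tubulin area misleads when Müller cells and astrocytes migrate out and contribute their own βIII-tubulin, as happens especially after ischemia. That would call for counting only GFAP-negative axons at a fixed distance. Here the GFAP stain clearly worked, and it shows essentially no glia in the measured region in either group. Area is therefore a reasonable measure of axon outgrowth.

I'll use the existing values, average the six explants from each retina, and compare eyes within rats. I'll report the paired difference in cultured outgrowth with its confidence interval.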